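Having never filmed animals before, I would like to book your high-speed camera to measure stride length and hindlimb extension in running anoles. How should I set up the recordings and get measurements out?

Start at 500 frames per second with a shutter of 1/2,000 second or faster, moving to 1,000 frames for small, quick animals. Book a practice session first.

1. Build a track about a metre long with a grippy cork floor, clear walls and a dark refuge. Use an inclined dowel instead if perch performance is your question.
2. Fix the camera square to the track, covering 30 to 40 cm. Add a mirror at 45 degrees for a dorsal view, since sprawling limbs need 3D measurement.
3. Use flicker-free LEDs, lock focus, and film a 3D calibration object visible in both views. Repeat if anything moves.
4. With ethical approval in place, dot non-toxic white paint on the hip, knee, ankle and foot. Record snout-vent length.
5. Run animals at their preferred temperature, often 28 to 31 °C, triggering afterwards to save the buffered footage. Aim for three to five steady runs each, with rests between.
6. Digitise in DLTdv or XMALab. DeepLabCut pays off for hundreds of clips.

Stride length is the distance between successive touchdowns of the same foot. Extension can be maximum hip-to-foot distance divided by limb length. Include speed and body size as covariates, and individual as a random effect.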